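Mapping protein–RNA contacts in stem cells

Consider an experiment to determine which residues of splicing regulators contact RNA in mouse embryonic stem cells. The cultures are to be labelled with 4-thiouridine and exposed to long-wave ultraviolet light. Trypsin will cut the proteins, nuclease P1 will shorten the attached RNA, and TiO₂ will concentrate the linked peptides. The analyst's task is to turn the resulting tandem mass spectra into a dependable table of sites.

Put two adduct masses into the first search: +306.0253 Da and +385.9916 Da. The former is 4-thio-UMP less H₂S, as predicted from the 5′-monophosphates that P1 produces. The latter contains one more HPO₃, and a search restricted to the predicted product cannot assign it correctly.

The reason for including it comes from yeast. After 4-thiouracil labelling, 350 nm crosslinking, overnight and 24-hour P1 digestions and TiO₂ enrichment, the two-phosphate form is identified more than any other. Its extra phosphate is principally on the nucleotide and is of unexplained origin. The same ranking has not been demonstrated for mouse cells, so let the data decide.

Allow two missed trypsin cleavages, because crosslinked peptides usually have one or two. Search with and without the heavier adduct at a 1% false discovery rate (FDR). A net improvement is not guaranteed, and the sign of success is additional matches with convincing fragment coverage.

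For fragment matching, begin with cleavable adducts that leave remnants such as +94.0167, +226.0590 and +306.0253 Da. Test several remnant sets and select whichever gives the most matches at 1% FDR. Whether this beats non-cleavable searching is unsettled, so compare those counts at the same threshold.

Since TiO₂ also binds phosphopeptides, split a sample before enrichment. Incubate half with 800 units of lambda phosphatase for 1 hour at 30°C and pH 8.0, in 2 mM MnCl₂, 2 mM DTT and 1 mM EDTA, and mock-treat the rest. If ordinary phosphopeptides decline while the two-phosphate adduct persists, the additional run supports the adduct collectively, though not site by site.

Finally, examine the spectra. An extra phosphate localised to a serine, threonine or tyrosine distinct from the crosslinked residue indicates a crosslinked phosphopeptide. Interpret unlocalised cases only after the phosphatase control. Omit +385.9916 Da from a dataset where it contributes nothing convincing, and otherwise retain it in even the most compact search.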